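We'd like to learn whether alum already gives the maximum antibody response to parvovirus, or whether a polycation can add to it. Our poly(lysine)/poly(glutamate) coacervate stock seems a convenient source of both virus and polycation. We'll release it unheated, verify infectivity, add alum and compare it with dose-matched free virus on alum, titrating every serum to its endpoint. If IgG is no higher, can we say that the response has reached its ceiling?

A saturated ELISA could fake a ceiling, but endpoint titration excludes that. Notice instead that your intended booster is also a binding agent, able to interact with the other ingredients. When an addition can undermine the system it is supposed to supplement, the net result can't tell you how much room there was for improvement.

These polypeptides may shield capsid epitopes or displace virus from alum, and the release solution might interfere too. None of this is proven, but you could mistake an impaired vaccine for an immune system at its limit.

So no, you couldn't. The sparse evidence says to expect lower IgG from this recovered virus than from free virus, even with infectivity intact, and to treat the polypeptides as probable interference. Compare antibody binding to both preparations in solution at equal capsid concentration. Then pellet the alum and calculate adsorption as 1 − (supernatant antigen / total antigen), with an alum-free blank because droplets also sediment. Test for room to improve separately, using graded doses of never-encapsulated virus on alum, with and without an established second adjuvant.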